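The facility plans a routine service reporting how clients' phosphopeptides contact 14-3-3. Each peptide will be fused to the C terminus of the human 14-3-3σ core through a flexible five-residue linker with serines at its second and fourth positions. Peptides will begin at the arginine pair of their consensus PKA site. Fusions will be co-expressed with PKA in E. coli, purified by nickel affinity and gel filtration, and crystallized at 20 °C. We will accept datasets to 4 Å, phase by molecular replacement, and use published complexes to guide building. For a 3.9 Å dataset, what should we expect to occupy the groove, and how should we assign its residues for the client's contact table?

The intended occupant is the client's phosphopeptide, with its phosphate held by Lys49, Arg56, Arg129 and Tyr130. Tethering favours binding, although the peptide may come from a neighbouring molecule in the crystal. That exchange usually preserves the local contacts, so it is not a serious problem in itself.

The identity of the bound segment is less secure. PKA encounters the whole fusion, including two exposed linker serines. They lie before the arginine pair, whereas PKA prefers arginines on the N-terminal side of its target, so they should be much poorer substrates than the client's site. However, prolonged co-expression can phosphorylate nonconsensus sites, and any other serine or threonine in the peptide is also a candidate. Nickel affinity and gel filtration will not reliably separate these forms. Crystallization can then select a minor species that packs well, and tethering can hold even a poor motif in the groove. Incomplete phosphorylation could also leave the pocket occupied by sulfate or phosphate from the solution.

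At high resolution, side chains would distinguish these cases. At 3.9 Å, you may see only a strong peak in the phosphate pocket and a short tube of density, with the flexible connection to the core invisible. A linker phosphoserine and the intended one could fit about equally well. Molecular replacement will place the core reliably, but building from published complexes supplies the expected register without testing it, and a few misassigned residues will barely affect the R factors. The contact table would then largely repeat the template.

The client's site is the likeliest occupant, but the risk of reporting wrong or unsupported contacts is too high for this to be routine. For a 3.9 Å dataset, model only the backbone supported by omit density, leave its sequence unassigned, and issue no residue-level table. Reserve those tables for maps whose side chains establish the register independently, usually around 2.5 to 3 Å or better, and replace the linker serines with glycine or alanine in future constructs.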